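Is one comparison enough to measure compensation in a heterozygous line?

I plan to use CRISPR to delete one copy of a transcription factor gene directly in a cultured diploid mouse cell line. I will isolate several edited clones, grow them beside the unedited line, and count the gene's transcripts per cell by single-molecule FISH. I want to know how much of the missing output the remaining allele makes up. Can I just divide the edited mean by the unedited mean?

Best answer: Dividing the one-copy mean by the two-copy mean is the standard approach, and its weak spot appears when the missing copy comes through a cross. For snail in early fly embryos, a balanced multigene deficiency gives a ratio about 0.25 higher when it comes from the mother than when it comes from the father, most likely through an effect of her genotype on the embryos. Partial compensation can then look complete, which is why such crosses should be run both ways.

Your deletion will be made in the cultured cells themselves. No parent transmits it, and there are no mothers to differ between the groups. Your single comparison is the right design.

1. Confirm that the unedited line has two copies of the locus and that each edited clone retains exactly one intact copy.
2. Grow the clones and the unedited line in the same medium, and harvest them at similar density. Repeat this with independent cultures.
3. Fix and hybridize the samples together, then image them with identical settings.
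4. Count transcripts with the same detection rules throughout, comparing cells of similar size and cell-cycle stage.
5. For each clone, calculate R as its mean count divided by the mean count of the unedited line. Estimate uncertainty from the independent cultures.
6. Calculate the fraction of lost expression recovered as 2R − 1. An R of 0.5 means none is recovered, 0.75 means half, and 1 means all of it.
7. Show the clones separately as well as their average, so that one unusual clone cannot carry the conclusion.

Go ahead with the edited clones against the unedited line, and report R and 2R − 1 with their uncertainty.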